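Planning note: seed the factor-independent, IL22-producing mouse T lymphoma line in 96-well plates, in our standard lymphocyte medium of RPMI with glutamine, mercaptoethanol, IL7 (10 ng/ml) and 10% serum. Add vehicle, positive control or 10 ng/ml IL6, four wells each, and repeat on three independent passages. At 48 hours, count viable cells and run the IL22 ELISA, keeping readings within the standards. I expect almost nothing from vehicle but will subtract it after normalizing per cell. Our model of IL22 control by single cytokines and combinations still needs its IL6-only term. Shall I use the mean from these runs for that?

The model needs the response to IL6 acting alone, but the medium already contains IL7 at 10 ng/ml, a dose ample for signalling. The vehicle wells are therefore IL7 alone, and the treated wells are IL6 plus IL7.

Does subtracting vehicle remove the IL7 contribution? Only if the two effects add independently. IL6 signals mainly through STAT3, while IL7 activates STAT5 and other pathways that could amplify or restrain IL22 production. A nearly silent vehicle would offer no reassurance, because IL7 could do little by itself and still change the response to IL6 substantially. Any such interaction would be credited to the IL6-only term and then distort the combination terms estimated against it.

Could the line simply ignore IL7? Possibly, but factor independence means that it grows without added cytokine, which says nothing about whether it retains the receptor. It does mean that IL7 should be unnecessary for keeping these cells alive, so leaving it out costs very little.

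The other concerns are smaller. Viable counts help separate greater secretion from greater cell number, although an endpoint count only approximates the population over 48 hours. Keeping readings within the standards avoids ELISA saturation, and the positive control makes a weak IL6 response interpretable. Three passages provide reasonable replication, with the four wells serving as technical replicates. Serum is a background the model can reasonably be defined against, whereas a deliberately added cytokine is exactly the kind of input it is meant to separate.

Is it worth first testing whether IL7 matters? That would require the IL7-free wells anyway, and those wells directly supply the number you need.

Do not use the mean from the runs as currently planned. Make the medium without IL7, wash the cells and carry them in it for a passage so that residual signalling subsides, then run the same design in that medium. Use the mean of the three vehicle-subtracted, per-cell passage values as the IL6-only term.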